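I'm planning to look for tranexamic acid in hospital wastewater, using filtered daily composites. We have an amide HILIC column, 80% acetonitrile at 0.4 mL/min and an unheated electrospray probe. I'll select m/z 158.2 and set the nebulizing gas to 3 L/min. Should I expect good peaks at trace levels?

You're counting on molecules emerging from an active process in just one form. Whenever other forms are possible, the expected one gets undercounted. In DNA repair sequencing, for instance, amplification can yield shortened reads, probably through mispriming, so true cuts are tallied elsewhere.

Your spray likewise puts the drug elsewhere, 41 units higher, by attaching acetonitrile. Contaminated water could then appear clean.

Expect weak peaks or none. On an unheated source, your high gas and flow favor [M+ACN+H]⁺ so strongly that [M+H]⁺ can disappear amid abundant total signal. Run full scans of a standard through the column. If maximum drying leaves the adduct on top, quantify with 199.3 → 95.1 and confirm with 199.3 → 123.2. The roughly sixfold improvement in quantification limit applies to plasma, so establish yours with spiked wastewater.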